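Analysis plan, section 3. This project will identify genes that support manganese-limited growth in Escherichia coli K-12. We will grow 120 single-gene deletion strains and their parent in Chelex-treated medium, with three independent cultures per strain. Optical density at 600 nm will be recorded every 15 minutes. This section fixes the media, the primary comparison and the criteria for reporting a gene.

Most investigators would first restore every metal but manganese. However, 1 µM iron can conceal a sensitive mutant. Evidence for this is narrow, so we will test it here.

Precultures and assays will omit manganese, iron and zinc. Parallel wells will receive each at 1 µM, separately and combined. We will calculate mutant/parent ratios from blank-corrected, pre-plateau readings. Ratios below one that recover with manganese will define candidates, regardless of iron rescue. A claim of manganese specificity will require a worsened defect in an importer-deficient background, measured against that background's parent.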